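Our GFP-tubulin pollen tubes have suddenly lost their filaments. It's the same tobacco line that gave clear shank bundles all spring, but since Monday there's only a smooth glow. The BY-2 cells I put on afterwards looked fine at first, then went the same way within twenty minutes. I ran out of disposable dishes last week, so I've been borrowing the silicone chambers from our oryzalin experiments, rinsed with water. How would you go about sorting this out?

Oryzalin carried over in the chambers is much the likeliest cause. It partitions into silicone, survives a water rinse and leaches back into your medium, where submicromolar amounts can depolymerise plant microtubules. The BY-2 cells losing theirs within twenty minutes fits very well.

1. Split one BY-2 culture between a borrowed chamber and a new glass slide, using the same medium and imaging settings. Image at 0, 15 and 30 minutes. Loss only in the chamber identifies the source.
2. If both lose filaments, suspect a shared solution or tool contaminated with oryzalin, and repeat with fresh ones. Check a previously unilluminated field too, since intact arrays there would point to light damage and a need for lower laser power.
3. Reserve the silicone chambers for oryzalin work and label them, as even solvent washing is unreliable. Discard any medium that touched them.
4. Start fresh pollen in clean glassware, where the shank bundles should be back immediately.

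Until new dishes arrive, germinate pollen on a thin pad of your usual medium with about 1% low-melting agarose on a slide in a humid box, adding a coverslip on tape spacers for imaging.

Set aside all data collected in the borrowed chambers. Also check whether the oryzalin experiments reused them for solvent controls or washouts, because those samples may have been dosed too.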